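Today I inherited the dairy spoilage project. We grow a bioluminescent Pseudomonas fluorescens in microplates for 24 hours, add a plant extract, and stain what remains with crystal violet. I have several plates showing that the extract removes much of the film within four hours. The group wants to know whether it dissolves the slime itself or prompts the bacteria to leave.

I need the cells switched off reversibly while still attached. My instinct is 0.1% sodium azide, but a preservative dose could leave them responsive, and I would wrongly credit the extract with dissolving matrix. Established Salmonella films in dilute broth need about 6% (w/v) for two hours. That figure rests on one strain, so I must find my own.

I'll expose grown films to 0.5–10% in assay medium, include azide-free wells, and read luminescence every 15 minutes overnight. I want the lowest dose and shortest pretreatment that hold the light at background throughout the assay. These amounts can kill, so I'll weigh in the hood and rinse before any acidic staining step.

Then I'll compare extract and vehicle on pretreated films, with azide either maintained or removed. Azide alone must preserve biomass. If dispersal stops under azide and returns after washout, active cells are probably required. If dark films still disperse, direct action is likelier. Light is only a proxy for ATP, so I'll interpret cautiously and add viable counts and an equimolar salt control.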